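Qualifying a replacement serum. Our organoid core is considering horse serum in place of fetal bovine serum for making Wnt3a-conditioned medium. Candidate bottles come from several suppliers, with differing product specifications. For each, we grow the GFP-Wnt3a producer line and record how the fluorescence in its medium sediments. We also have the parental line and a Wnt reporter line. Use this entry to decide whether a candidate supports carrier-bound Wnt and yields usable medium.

1. Find out whether each serum was heat-inactivated, by the supplier or by us. Treatment at 56 °C impairs formation of the Wnt3a–afamin complex, leaving mostly large assemblies. Simply ranking bottles could mistake a processing difference for a species difference.

2. Obtain each lot unheated and prepare three versions before culture: untouched, heated, and heated with purified afamin added. Condition media in parallel, including parental controls. Horse serum cannot be assumed to behave like bovine serum, and loss followed by rescue tests this directly.

3. Spin the harvests, made in low-fluorescence medium, at 42,000 rpm and 20 °C. Avoid detergent and concentration because either can change assembly.

4. Fit c(s), then calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are measured viscosity and density, v̄ is partial specific volume, and w means water at 20 °C. This makes different media comparable.

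5. Look for the afamin complex around 7.0 S and the probable trimer around 9.6 S. A 4.2 S peak shared with parental medium is albumin-associated. Give no masses for faster species, which shift on dilution and may include serum components.

6. Compare fractions of total area, because heights exaggerate narrow peaks. As a rough benchmark, intact serum gives a third in the complex and half in large forms.

7. Immunodeplete afamin to check the assignment. The 7 S peak should shrink.

8. Before failing a batch, measure reporter activity per background-subtracted GFP signal, since large forms appear to stay active. Test dissociation by co-culture with cells secreting the Frizzled8 cysteine-rich domain or the less effective sFRP2. Expect shifts to about 6.0 S or 5.4 S respectively.

9. Choose between sera using their unheated versions. When users need carrier-bound Wnt, specify unheated or afamin-supplemented serum for production too, so that the qualification still applies.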